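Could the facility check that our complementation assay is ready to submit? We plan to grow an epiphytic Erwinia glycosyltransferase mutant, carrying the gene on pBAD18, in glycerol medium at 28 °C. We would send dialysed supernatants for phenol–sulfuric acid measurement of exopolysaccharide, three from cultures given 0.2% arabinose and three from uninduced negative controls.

Arabinose would react in our sugar assay, but your dialysis takes care of that. Our concern is a reference that is merely switched off, since such things often remain partly active. Darkened lights can still interfere with a magnetic resonance scanner, probably through energised power supplies, so comparing on with off misses their contribution.

Your promoter may likewise contribute to both sets, raising the baseline and making the gene look irrelevant. For at least one Erwinia gene, leakage fully restores exopolysaccharide, and standard induction, for reasons unknown, drops it to the mutant level.

Please send four strains instead: mutant and wild type, each with the construct or empty vector. Grow each with and without arabinose to a comparable phase, and include cell densities. We'll count reproducible uninduced rescue as complementation, and discount induced failure if the induced construct also harms the wild type.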